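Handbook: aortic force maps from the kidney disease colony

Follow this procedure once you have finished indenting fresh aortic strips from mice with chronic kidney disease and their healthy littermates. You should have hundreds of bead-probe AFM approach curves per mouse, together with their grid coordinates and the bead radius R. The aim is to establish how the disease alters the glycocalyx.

1. Keep curves whose modulus never levels off, or you may lose bare sites.

2. Fit force against indentation δ with F = (16/9)E√R δ^(3/2), at both shallow and deep indentation, because stiffness varies with depth.

3. Compute the gap h = Z₀ − Z + d + δ to account for cell deformation. Z₀ is the deep fit's contact position, Z increases toward the strip, and d is deflection.

4. Obtain length L and density N from F = 50k_BT R N^(3/2) L exp(−2πh/L) across 0.2 < h/L < 0.9. Do not average yet, because bare cells imitate short brushes on stiff cells.

5. Split the curves using a two-component Gaussian mixture on log L and log deep modulus, with many restarts. This step matters most, since pooling disguises missing coat as thinner coat. The long, soft class is covered.

6. Inspect the scatterplot for two clouds and the maps for patches, because the split is forced and only lightly validated.

7. Record each mouse's covered fraction and its geometric mean length from covered sites only. Coverage can drop while length holds steady.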